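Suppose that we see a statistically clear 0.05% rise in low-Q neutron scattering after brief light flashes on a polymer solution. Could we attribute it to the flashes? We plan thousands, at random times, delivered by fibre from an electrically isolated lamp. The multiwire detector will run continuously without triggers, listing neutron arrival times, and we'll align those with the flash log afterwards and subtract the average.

Stacking many repeats to find so small a change can also stack up an instrument's own rhythm. In triggered experiments, multiwire pixels can vary with the frames by about 0.07%, imitating transmission changes and distorting low Q. That survives mean subtraction and calls for an identically framed blank.

It survives, though, only because it has a fixed timing relative to the stimulus. Your detector receives no trigger, and your flashes come at random, so any rhythm it has will average away. Align the events, bin them by delay and subtract the average as planned. A significant rise would be a response to the flashes.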